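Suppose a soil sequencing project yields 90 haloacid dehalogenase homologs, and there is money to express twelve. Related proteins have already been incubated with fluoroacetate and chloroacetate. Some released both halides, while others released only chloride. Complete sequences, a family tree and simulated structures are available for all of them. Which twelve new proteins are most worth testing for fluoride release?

Each assay outcome comes from an entire protein, with remote residues, notably the C-terminus, contributing to specificity. Simulated pocket width discards those contributions, and a tree blends them into overall ancestry, so neither cleanly separates the activities. We therefore need a predictor that sees every position. Align the untrimmed sequences and, for each variable column j, set x(j,a) to 1 if residue a occurs there and 0 otherwise. Fit a random forest to the assayed proteins to estimate P(defluorination | x). Choose ten diverse high scorers and, because validation remains thin, two lower scorers as checks.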